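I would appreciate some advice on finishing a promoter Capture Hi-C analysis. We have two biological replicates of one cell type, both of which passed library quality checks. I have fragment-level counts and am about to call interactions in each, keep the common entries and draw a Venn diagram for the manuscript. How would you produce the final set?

Your diagram will understate reproducibility if "common" means identical fragments. Each library catches few of the available ligation products, so a recurring loop often peaks several fragments away.

1. Exclude trans and bait-to-bait pairs, then call each replicate with both ChiCMaxima and CHiCAGO. Labs differ over which reproduces better, so test them under the same matching rules.
2. Give the most care to matching. Make a histogram of distances from every call to the closest call for its bait in the opposite replicate. Use it to choose an allowance, beginning with 20 kb.
3. State the fraction of each replicate's calls matched exactly and within that allowance. ChiCMaxima may rise from under 10% to a third or more, though the latter figure rests on limited evidence. GOTHiC can approach 50% exactly, yet overlap active chromatin less often.
4. Keep ChiCMaxima calls with nearby support in both libraries. For CHiCAGO's final set, run the replicates jointly.
5. Inspect normalized, smoothed profiles to see whether unmatched calls sit on shared peaks.

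Describe the results as contacted regions, since this allowance cannot resolve individual enhancers.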